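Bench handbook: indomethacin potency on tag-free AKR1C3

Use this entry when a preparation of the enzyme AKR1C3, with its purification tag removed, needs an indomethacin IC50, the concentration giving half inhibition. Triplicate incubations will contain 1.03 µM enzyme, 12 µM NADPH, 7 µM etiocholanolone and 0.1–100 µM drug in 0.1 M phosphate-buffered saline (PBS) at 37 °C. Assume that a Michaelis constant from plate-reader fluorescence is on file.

1. Book gas chromatography–mass spectrometry (GC-MS). Despite that Michaelis constant, fluorescence gives no IC50 for this mixture, because some enzyme-free blanks lose NADPH signal faster than the reactions, chiefly at high indomethacin doses.
2. Include blanks to reveal any background product, and solvent-matched drug-free controls to define full activity.
3. Stop with 200 µL cold acetonitrile at 1000 seconds, or sooner if a preliminary time course bends before then. Product represents rate only while it accumulates linearly.
4. Add 10 µL of 0.1 g/L methyltestosterone, the internal standard, to correct for handling losses.
5. Centrifuge to remove protein. Extract the supernatant with 1 mL PBS and 5 mL tert-butyl methyl ether to recover the steroids.
6. Dry the ether layer and heat for 30 minutes at 75 °C in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w). This silylates the steroids so that they chromatograph well.
7. Quantify the product, 5β-androstane-3α,17β-diol, against standards. Fit percent activity against log dose, expecting a midpoint near 5 µM, and record your fitted IC50.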